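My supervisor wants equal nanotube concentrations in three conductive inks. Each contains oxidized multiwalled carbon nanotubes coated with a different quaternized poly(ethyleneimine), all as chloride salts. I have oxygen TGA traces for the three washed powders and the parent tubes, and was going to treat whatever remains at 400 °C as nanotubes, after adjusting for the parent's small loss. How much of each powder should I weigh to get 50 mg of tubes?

Get CHN nitrogen percentages before weighing anything. Coated tubes apparently burn below 400 °C even when the parent tubes do not, so your adjusted traces could show two or three times the real polymer content, and you would add too much powder.

Analyze each dry powder, its own quaternized polymer as the chloride, and the parent tubes. The polymer fraction is p = (N_powder − N_parent)/(N_polymer − N_parent), and you need 50/(1 − p) mg.

Few coatings have been examined for this effect, so compare p with the corrected TGA loss separately for each powder.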